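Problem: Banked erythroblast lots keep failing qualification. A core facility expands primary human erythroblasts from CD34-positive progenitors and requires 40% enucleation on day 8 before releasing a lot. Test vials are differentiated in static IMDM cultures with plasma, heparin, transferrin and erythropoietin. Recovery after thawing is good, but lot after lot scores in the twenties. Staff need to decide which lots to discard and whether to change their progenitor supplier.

Likely cause: The test medium may be failing good lots. IMDM differs from blood in nutrient and salt content, and can understate attainable day 8 enucleation about twofold, even when it contains 10% plasma. Cells from a new supplier would face the same handicap.

Action: Hold the lots and retest at least three, each from a different donor, in both IMDM and human plasma-like medium (HPLM). Supplement the two identically with holo-transferrin at 500 µg/mL, erythropoietin at 3 U/mL and human serum at 2%. HPLM needs no further supplements. Plate equal numbers, renew the medium on days 3 and 6, and read on day 8. Record the CD235a-positive, DRAQ5-negative share and the viable reticulocytes obtained per cell plated, ignoring expelled nuclei. HPLM should raise both.

Decision: If it does, requalify the bank in HPLM and write the medium and day into the release criterion. Investigate lots that remain poor in both bases.

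Limits: The advantage has not been widely replicated, so let the retest decide. Do not assume that it extends to immortalized lines.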